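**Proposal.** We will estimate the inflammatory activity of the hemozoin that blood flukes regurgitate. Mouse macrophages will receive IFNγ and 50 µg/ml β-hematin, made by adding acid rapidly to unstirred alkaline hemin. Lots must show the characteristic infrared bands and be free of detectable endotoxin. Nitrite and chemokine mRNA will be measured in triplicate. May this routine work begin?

**Review.** Most reviewers would ask about bacterial contaminants, which your endotoxin criterion addresses. My concern is that the dose specifies how much solid is added while leaving its form to chance. Dividing a solid more finely exposes more of it, so chemically identical powders can differ in biological strength.

Your precipitation is likely to yield clumps of nanocrystals. In a mouse macrophage line, these amplify IFNγ-induced nitric oxide about threefold, compared with twofold for synthetic crystals sized like the malaria parasite's. They also induce more chemokine mRNA, probably because of their larger area. You might thus attribute to the worm an activity set at the bench.

Whether that would be too high or too low for fluke pigment is unknown. Natural malaria pigment, with its bound lipids, can exceed acid-precipitated material, and the fluke's has its own form. Please make a defined reference by adding acid dropwise over 20 minutes with stirring, then holding it still at 70°C for 18 hours. Check each lot for uniform 0.8–1.0 µm crystals by scanning electron microscopy. Since that target comes from malaria, image fluke pigment too, and compare the two on your macrophages at equal heme doses.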